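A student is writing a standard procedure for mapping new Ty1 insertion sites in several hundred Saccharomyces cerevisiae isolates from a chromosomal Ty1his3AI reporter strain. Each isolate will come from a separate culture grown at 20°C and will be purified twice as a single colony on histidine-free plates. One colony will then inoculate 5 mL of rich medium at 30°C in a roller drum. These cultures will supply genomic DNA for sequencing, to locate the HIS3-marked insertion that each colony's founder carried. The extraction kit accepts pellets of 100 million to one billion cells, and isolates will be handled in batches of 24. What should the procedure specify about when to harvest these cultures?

The quantity to be preserved is the position of an insertion already present in the colony's founder. After two rounds of single-colony purification, essentially every cell in the inoculum carries it. Harvest time matters only if further growth can obscure that position or compromise the DNA preparation.

Continued transposition is the first candidate. Ty1 is much less active at 30°C than at 20°C, and new marked events are rare even at the permissive temperature. Any event arising during outgrowth would occupy a tiny fraction of the culture, while the founder's insertion would be present throughout. Moving from late exponential phase to saturation adds only a few doublings, so an early harvest offers no useful protection.

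Loss of the marker in rich medium is the second. Recombination between the long terminal repeats can remove HIS3, but it is far too infrequent to erode a chromosomal insertion during one culture. Even if an insertion slows growth, a rare revertant has too few generations to take over.

The remaining considerations concern extraction. Cell walls become harder to digest after prolonged stationary phase, but a fresh overnight culture is standard material for yeast genomic DNA. Such a culture typically holds 100 to 200 million cells per mL. The full 5 mL would therefore approach the kit's upper limit, whereas 2 mL supplies about 200 to 400 million cells. That tolerates a twofold error in either direction, so ordinary growth differences within a batch of 24 do not justify individual density readings or staggered collection.

The procedure should specify harvesting each batch together after overnight growth, about 16 to 24 hours, when the cultures are densely turbid, and pelleting 2 mL per isolate. No target optical density or growth phase is required. Confidence is high that this will recover the founder's insertion site.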